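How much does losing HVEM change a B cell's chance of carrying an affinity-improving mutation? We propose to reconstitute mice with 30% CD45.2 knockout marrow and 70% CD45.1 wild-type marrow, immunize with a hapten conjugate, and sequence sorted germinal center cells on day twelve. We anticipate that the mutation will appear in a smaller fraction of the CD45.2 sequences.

Start with what these mice supply: a knockout frequency, K, and a partner frequency, P. Both arise in shared germinal centers. Reading K − P as the knockout's change assumes that P stays at its normal level. Yet wild-type cells beside HVEM-deficient cells can carry this mutation unusually often, inflating the apparent defect.

We therefore need a normal value for each side. Build an equal number of chimeras with 30% CD45.2 wild-type littermate marrow and 70% of the same CD45.1 preparation, matching dose and immunization. Call their frequencies L and Q, respectively. We assume that the groups differ systematically only in the CD45.2 genotype, which the matching is meant to secure.

Rearranging the difference between the two gaps gives:

(K − P) − (L − Q) = (K − L) − (P − Q).

The left side falls equally whether the knockout frequency drops or the partner frequency rises. Only the separate terms on the right distinguish those events.

Estimate both terms and their difference with confidence intervals, using one frequency per population per mouse and blocking by experiment. Answer the question with K − L, and report P − Q as the neighbors' change.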